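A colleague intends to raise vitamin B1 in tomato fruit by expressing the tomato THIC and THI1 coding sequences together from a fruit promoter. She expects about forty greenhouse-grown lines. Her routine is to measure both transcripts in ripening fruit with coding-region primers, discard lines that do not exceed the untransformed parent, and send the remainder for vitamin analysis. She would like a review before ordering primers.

I would hold off on discarding anything. In Arabidopsis seedlings with both genes driven by 35S, transcript totals can look untouched while free thiamin increases more than tenfold. My bet is that those plants ease off their own copies as the transgenes contribute. Tomato fruit with another promoter may behave differently, so this is something for her to watch for and check.

She should order a transgene-specific primer pair for each gene as well, which costs little, and verify that the parent gives no signal. As a first try, I would take RNA and metabolites from the same fruit at a fixed ripening stage and hour.

Before paying to analyse all forty lines, she should choose a few expressers spanning the range of totals. In these she should measure thiamin, thiamin monophosphate and thiamin pyrophosphate by LC-MS/MS, judging nutritional gain by their molar sum.

If totals track thiamin in that subset, she can use them to shortlist. If they do not, she should keep all expressing lines and select by measured vitamers.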